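Anyone tracking a vanishing protein would assume that stopping lysosomal digestion reveals whether it goes to lysosomes. Prolonged bafilomycin, however, can strand it in the Golgi, probably because the drug also disturbs acidity there. The experiment then understates delivery to lysosomes.

Neurophysiologists likewise expect a calcium channel blocker to reduce calcium entry. Yet blocking N-type channels in dendrites can increase it, because they normally activate potassium channels that shorten the voltage spike. In both cases, the intervention alters a second process that shapes the measurement.

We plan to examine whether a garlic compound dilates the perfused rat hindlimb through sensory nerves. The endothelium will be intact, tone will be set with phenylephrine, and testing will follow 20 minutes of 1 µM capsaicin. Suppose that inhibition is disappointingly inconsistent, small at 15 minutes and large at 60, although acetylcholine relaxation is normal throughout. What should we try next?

The design equates a treatment's effect with its target's contribution, although anything coupled to that target may change too. Capsaicin is the blocker, and the endothelium stands where the Golgi and potassium channels stood. Unlike those potassium channels, endothelial nitric oxide (NO) promotes the measured response, so losing it would exaggerate the target's role. Adopting the later time could favour an artefact.

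In rat mesentery, capsaicin releases calcitonin gene-related peptide (CGRP), and stimulated NO production dwindles to almost nothing over an hour. Prostanoids conceal this in the acetylcholine response. Whether the hindlimb behaves similarly needs checking.

At both times, test companion preparations with 100 nM acetylcholine in 10 µM indomethacin and 70 mM KCl, which exclude prostanoids and hyperpolarization. Include vehicle controls and an NO donor, such as 300 nM SNAP. Declining acetylcholine relaxation with preserved donor relaxation would indicate an endothelial deficit. Then test the garlic compound against 300 nM CGRP(8–37), without capsaicin.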